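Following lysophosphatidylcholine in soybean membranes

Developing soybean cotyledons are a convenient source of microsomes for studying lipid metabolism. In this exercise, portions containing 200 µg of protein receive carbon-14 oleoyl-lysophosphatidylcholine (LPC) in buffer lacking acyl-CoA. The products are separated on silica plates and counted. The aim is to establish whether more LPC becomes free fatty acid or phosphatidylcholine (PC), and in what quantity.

Determine the endogenous LPC per portion, E, and supply a similar amount, A. A content like safflower's, about 14 nmol/mg, would call for 2.8 nmol, but soybean requires its own measurement. Generous dosing can yield mainly fatty acid from membranes that would otherwise favour PC. Because data on this point are limited, compare several doses around E.

Score labelled diacylglycerol together with PC, as it probably lies downstream of transacylation. When converting radioactivity to nanomoles, multiply the stock specific activity by A/(A + E), or the quantities will be about half their true size.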